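**Normal EGFR loss can hide a receptor defect and its rescue**

When you test receptor degradation or a treatment in a lysosomal storage disease model, one receptor can give a misleading all-clear. In 2D iPSC-derived neuron cultures with mucopolysaccharidosis VII (MPS VII, homozygous L176F), EGF receptor (EGFR) levels fall normally after stimulation, with or without enzyme replacement. Yet the coxsackievirus and adenovirus receptor (CAR), which falls by more than half in stimulated healthy neurons, stays unchanged. Recombinant β-glucuronidase restores CAR loss to about the healthy level. The usual EGFR assay misses both the defect and its correction.

CAR persists because β-glucuronidase activity is deficient. One possible explanation for the selectivity is that the disease disturbs CAR's lipid-raft entry route while sparing EGFR's route. Another is that accumulated glycosaminoglycans keep CAR's ligand from binding at the cell surface.

Immunoblot both receptors, with and without ligand, in healthy, patient and enzyme-treated patient neurons. Use EGF for EGFR and canine adenovirus type 2 fiber knob for CAR. These assays differ in receptor and ligand as well as route, so copy this pairing before substituting other reporters.

As a starting point, try conditions that work in neural progenitors. Bind either ligand at 200 ng/mL for 15 minutes at 4°C, then switch to fresh medium at 37°C. Sample EGFR at 0, 0.5, 4 and 24 hours, and CAR at 0, 0.5 and 2 hours. Check that healthy neurons show clear loss, and adjust the timing if needed. If both fall normally in untreated patient neurons, that clears only these two receptors. If only CAR persists, report a selective failure of ligand-induced receptor loss. Before blaming lysosomes, use surface labeling and a lysosomal inhibitor control to separate failed uptake from failed digestion.

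Test neurons even if progenitors look normal, since progenitors from the same patient lose both receptors normally. Differentiation is a possible reason for this difference but not an established one, as medium, culture age and cell mix also differ. Running both stages side by side under matched conditions will settle it.

Don't assume that the pattern carries over to other patients, other storage diseases, other raft receptors or intact brain. A well-controlled EGFR assay is still enough for claims about EGFR, and can show that a defect or rescue exists, but not that other receptors are rescued. When EGFR looks normal, test CAR in differentiated neurons before calling degradation intact or treatment ineffective.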